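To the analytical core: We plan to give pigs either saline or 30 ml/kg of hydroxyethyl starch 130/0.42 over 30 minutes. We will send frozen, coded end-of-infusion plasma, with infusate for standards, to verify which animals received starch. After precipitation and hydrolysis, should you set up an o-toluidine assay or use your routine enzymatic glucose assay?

Thank you for the details. A detector that responds to only one form of its target understates the total whenever other forms gain ground. Our enzyme sees only unsubstituted glucose, and this starch becomes more substituted in pigs, probably as lightly substituted material is cleared. Most of that happens before a 30-minute infusion finishes, so o-toluidine, which measures total glucose, reads about 15–30% higher from the first sample through four hours.

To mislead you, however, the shortfall would have to make a treated pig look untreated. Your saline animals will have no starch, while the others will have milligrams per milliliter, of which we would register about three quarters or more. We will run the routine enzymatic assay and report each tube as starch present or absent.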